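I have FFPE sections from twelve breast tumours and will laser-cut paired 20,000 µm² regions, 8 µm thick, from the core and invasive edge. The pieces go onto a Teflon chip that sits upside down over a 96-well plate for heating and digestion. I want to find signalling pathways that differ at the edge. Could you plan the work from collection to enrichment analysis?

A hasty pathway list would miss scarce signalling proteins if you borrowed the usual low-input buffer containing dodecyl maltoside (DDM). In droplets hanging from Teflon, identifications are highest without DDM and fall as it is added, probably in part because there is little adsorption to prevent.

1. Cover each piece with 13 µL of plain 25 mM triethylammonium bicarbonate.
2. Invert over a prechilled plate, heat at 90 °C for 40 minutes with the block lid off, and cool for five minutes.
3. Add 2.5 µL of 10 ng/µL trypsin/Lys-C and digest, hanging, for one hour at 37 °C.
4. Add 1 µL of 10% formic acid and spin into conditioned C18 tips at 800 × g for one minute.
5. Search without fixed cysteine alkylation, and flag background using reagent and empty-membrane blanks.
6. Compare log intensities within patients, then test enrichment against the proteins you quantified.

Laboratories disagree about the detergent penalty, so first try zero and 0.02% DDM on five spare matched regions each, searching the conditions separately.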